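When does "nothing happened" justify "nothing can happen"? Laser flashes may leave ordinary control mice unmoved, yet increase their activity once they receive a dopamine blocker, possibly by rousing the drowsy animals. Testing light only in undrugged mice would wrongly clear it.

Or consider the colon's sensory nerves. Blocking the peptide substance P leaves their response to a quick inflation intact, but weakens their response to a long, forceful one, which probably releases more peptide. The mechanisms differ, but each negative holds only until a missing circumstance is supplied.

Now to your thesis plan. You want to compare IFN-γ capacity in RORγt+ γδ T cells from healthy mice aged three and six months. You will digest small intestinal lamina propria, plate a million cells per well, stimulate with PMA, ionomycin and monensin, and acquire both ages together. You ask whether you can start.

You would also be judging from a single context, which conceals whatever needs a further cue. Your unprimed wells stand where the undrugged mice and quick inflation stood. They will show almost no IFN-γ, tempting you to call both ages incapable.

Add one step first, which neither analogy could have told you: prime with IL-23 at 40 ng/mL for 3 hours, leaving out monensin. Resist reaching for IL-12, which finds fewer producers here, chiefly because it elicits fewer that also make IL-17. Then add PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin for 3.5 hours, and count single and double producers at each age.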